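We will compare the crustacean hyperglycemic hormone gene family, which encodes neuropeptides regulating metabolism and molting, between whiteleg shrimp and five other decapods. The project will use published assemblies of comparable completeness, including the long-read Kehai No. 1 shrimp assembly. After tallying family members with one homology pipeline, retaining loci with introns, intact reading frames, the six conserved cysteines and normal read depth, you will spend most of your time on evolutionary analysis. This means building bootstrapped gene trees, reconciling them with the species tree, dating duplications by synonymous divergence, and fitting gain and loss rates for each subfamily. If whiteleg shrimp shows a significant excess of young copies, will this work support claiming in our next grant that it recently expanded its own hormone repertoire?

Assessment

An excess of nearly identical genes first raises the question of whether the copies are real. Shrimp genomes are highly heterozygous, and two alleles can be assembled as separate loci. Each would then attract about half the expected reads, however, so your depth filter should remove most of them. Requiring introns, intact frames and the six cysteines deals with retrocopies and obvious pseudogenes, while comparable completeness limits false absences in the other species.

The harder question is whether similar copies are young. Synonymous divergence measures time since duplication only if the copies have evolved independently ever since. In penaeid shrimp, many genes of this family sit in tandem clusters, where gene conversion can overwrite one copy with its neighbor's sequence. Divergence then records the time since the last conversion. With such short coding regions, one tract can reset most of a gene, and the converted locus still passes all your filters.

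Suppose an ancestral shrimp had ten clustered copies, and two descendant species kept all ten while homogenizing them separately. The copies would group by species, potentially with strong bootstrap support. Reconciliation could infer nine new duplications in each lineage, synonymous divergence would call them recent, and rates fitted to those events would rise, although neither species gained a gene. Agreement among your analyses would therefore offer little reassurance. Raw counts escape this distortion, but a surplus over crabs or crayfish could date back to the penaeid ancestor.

Even a surplus confined to whiteleg shrimp would leave a question, because every filter describes the gene and none identifies what was copied. Was it one host gene, or something much larger that happens to contain it?

Reasoning takes me only as far as inspecting the flanks. The rest had to be found experimentally: large integrated DNA viruses can carry intron-containing, host-like genes that get counted once per insertion. In whiteleg shrimp, a multicopy nimavirus appears to supply many near-identical members of this family. Their depth is normal because the copies really exist. Evidence about other species is thin.

I would therefore not make the claim from this design, and I think an inflated count is likely. First reconstruct the repeated unit around the young copies, allowing for hundreds of kilobases, look for viral polymerase and structural genes, and see whether its copy number matches theirs. Exclude loci within it from host counts in every assembly. Claim only an excess that remains and also survives a check for conversion against close penaeids.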